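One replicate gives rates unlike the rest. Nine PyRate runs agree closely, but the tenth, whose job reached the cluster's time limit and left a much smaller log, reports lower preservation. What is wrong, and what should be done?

The tenth run was most likely killed before it converged, so its average still reflects the early part of the chain. Compare its trace with a complete run in Tracer.

- If it is still drifting or has low ESS, rerun that replicate with more wall time.
- If it reaches the same plateau, the burn-in was too short, as happens when you discard a percentage of a short log. Remove more, along with any incomplete last line, and keep it only if ESS exceeds 200.

Meanwhile, use the nine converged runs and note the exclusion. If a completed rerun converges and still gives lower preservation, include it, since that reflects uncertainty in the fossil ages.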